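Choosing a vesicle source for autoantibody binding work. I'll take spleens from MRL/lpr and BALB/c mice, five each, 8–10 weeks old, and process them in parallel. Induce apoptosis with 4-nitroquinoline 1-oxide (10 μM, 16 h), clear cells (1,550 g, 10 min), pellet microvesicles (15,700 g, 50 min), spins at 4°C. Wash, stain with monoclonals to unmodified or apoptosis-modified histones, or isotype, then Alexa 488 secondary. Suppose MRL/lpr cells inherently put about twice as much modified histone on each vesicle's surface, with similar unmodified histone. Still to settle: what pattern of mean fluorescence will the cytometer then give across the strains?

Let's start with whether both strains give us comparable vesicles. MRL/lpr cells are defective in Fas, but 4-nitroquinoline 1-oxide damages DNA and kills mainly through the mitochondrial pathway. That takes hours, and we allow sixteen, so both cultures should die extensively. At 8–10 weeks, the abnormal T-cell expansion is also still fairly early. Yields may differ, but we are measuring fluorescence per event, and identical spins should collect similar vesicles, roughly a few hundred nanometres to a micrometre across.

Could a higher yield exhaust the antibody and flatten the difference? As a rough estimate, ten million vesicles per tube with 1,000–10,000 accessible epitopes each give us 10^10 to 10^11 sites. A typical 0.5 μg of antibody supplies 2 × 10^12 molecules, a 20- to 200-fold excess. In 100 μl that is about 30 nM, so binding approaches its plateau within an ordinary half-hour stain. With the secondary also in excess, twice the sites means about twice the fluorophore. Crowding is unlikely to cap this, since a one-micrometre vesicle has room for a few tens of thousands of antibodies, and only some histones carry each modification.

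Then we have background. An anti-mouse secondary can recognise endogenous immunoglobulin on vesicles, possibly more in MRL/lpr, and small particles sit near the instrument's noise. If background is 20 units and the specific signals are 100 and 200, we read 120 and 220, or about 1.8-fold. Background would have to rival the specific signal to obscure much, and each preparation's isotype tube measures it for us.

So we should see higher mean fluorescence for modified histones on MRL/lpr vesicles, approaching twice the BALB/c value after isotype subtraction and somewhat less in the raw means. Unmodified histone staining should be similar between strains, with isotype staining comparatively low in both.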